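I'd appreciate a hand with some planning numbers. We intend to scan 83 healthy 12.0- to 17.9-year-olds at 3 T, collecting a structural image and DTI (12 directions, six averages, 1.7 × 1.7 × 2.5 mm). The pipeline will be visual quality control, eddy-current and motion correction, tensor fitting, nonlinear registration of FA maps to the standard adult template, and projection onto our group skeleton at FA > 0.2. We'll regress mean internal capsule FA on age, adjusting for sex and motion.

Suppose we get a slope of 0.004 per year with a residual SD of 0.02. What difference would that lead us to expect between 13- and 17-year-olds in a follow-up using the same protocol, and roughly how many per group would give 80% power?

Both ages lie inside your sampled range and symmetrically about its middle, so a gentle flattening of FA with age would barely alter the predicted contrast.

I would consider whether measurement could create the slope, since younger participants may move more or fit an adult template less well. To matter, that would have to produce a good part of the four-year difference. Brain size is close to adult by twelve, the internal capsule is large and registers well, and its FA is far above your threshold. With quality control and motion adjustment as well, a bias that large is unlikely.

The more relevant uncertainty is the slope's precision. With evenly spread ages, the age SD is about 1.7 years, giving a standard error of roughly 0.0013 per year. The 95% interval for the four-year difference is then roughly 0.006 to 0.026. That leaves your best estimate unchanged, but makes some recruitment margin worthwhile.

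You should expect FA to be about 4 × 0.004 = 0.016 higher in the 17-year-olds. Against a residual SD of 0.02, that is a standardised difference of 0.8, requiring about 26 usable participants per group for 80% power at a two-sided alpha of 0.05, with the same adjustment for sex and motion. Recruiting about 30 per group would cover lost scans. If you want protection against a true difference of only 0.012, aim for about 45 usable scans per group.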